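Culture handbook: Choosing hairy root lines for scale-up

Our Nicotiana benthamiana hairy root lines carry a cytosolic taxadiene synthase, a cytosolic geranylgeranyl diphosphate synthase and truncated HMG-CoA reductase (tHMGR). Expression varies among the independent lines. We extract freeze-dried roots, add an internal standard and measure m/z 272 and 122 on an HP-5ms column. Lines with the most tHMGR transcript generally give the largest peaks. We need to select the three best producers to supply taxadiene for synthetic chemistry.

Do not select on peak area yet. In this species, tHMGR raises a host compound that elutes roughly 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. The screen could therefore favor lines rich in the wrong substance. A cytosolic synthase may truly benefit from tHMGR, and the compound's level in roots is uncertain, so check as follows.

1. Prepare roots expressing tHMGR without taxadiene synthase, including some strong expressers. This control matters most, because it shows what the booster produces by itself. Grow empty-vector, synthase-only and complete lines alongside, keeping geranylgeranyl diphosphate synthase in all the engineered groups. Empty vectors, replicates and internal standards alone cannot expose an interference caused by the treatment.
2. Record full scans from m/z 30 to 300. Monitoring only shared ions discards the information that tells the compounds apart.
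3. Plot m/z 218, 203, 175 and 147 over 272 and 122. The first four distinguish the host compound, so an earlier maximum in those traces points to a mixed peak.
4. Compare spectra from the front, apex and tail with a taxadiene reference and the booster-only extract. Pay most attention to the front, where the host compound is expected.
5. If both are present, combine synthase-only and booster-only extracts and modify the oven program or column until two peaks resolve. This mixture proves the separation on your own instrument. Rerun the candidates and integrate taxadiene alone.
6. If separation fails, record the yields as undetermined. Do not subtract a booster-only area, because tHMGR expression differs among lines and the synthase may itself change the background.
7. Rank lines by resolved taxadiene, normalized to internal standard and dry mass. Count a peak only if it matches the full reference spectrum and is absent without the synthase, so that the lines you scale up make what the chemists need.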